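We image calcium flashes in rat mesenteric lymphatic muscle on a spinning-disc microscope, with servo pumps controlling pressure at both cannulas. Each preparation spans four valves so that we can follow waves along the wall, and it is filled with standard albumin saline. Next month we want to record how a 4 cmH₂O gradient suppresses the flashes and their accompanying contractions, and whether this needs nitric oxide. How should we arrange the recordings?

These recordings arise when a pressure difference drives flow through the combined resistance of cannulas and vessel. Four-valve preparations probably receive too little shear at your gradient, and they seldom slow even when healthy.

Add 1 mM L-arginine to the luminal solution, which makes most long segments respond, and label the response as enhanced. Confirm it by tracking diameter on your rig.

Test nitric oxide dependence separately in unsupplemented two-valve segments, which usually respond naturally, before and after 20–30 minutes of 100 µM bath L-NAME. Arginine competes with that blocker and often overrides it.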